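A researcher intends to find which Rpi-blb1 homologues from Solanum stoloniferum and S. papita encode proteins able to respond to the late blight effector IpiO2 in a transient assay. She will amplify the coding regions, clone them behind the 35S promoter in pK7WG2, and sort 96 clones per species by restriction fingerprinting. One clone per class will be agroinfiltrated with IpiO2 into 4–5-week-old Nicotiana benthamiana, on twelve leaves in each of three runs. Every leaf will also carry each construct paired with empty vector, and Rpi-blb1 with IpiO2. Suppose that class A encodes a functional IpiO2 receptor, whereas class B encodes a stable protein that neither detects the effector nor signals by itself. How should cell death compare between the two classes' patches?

I start from what should kill the tissue. A functional Rpi-blb1-type receptor meeting IpiO2 in the same cell triggers a hypersensitive response, and N. benthamiana supports that signalling. So I want to know whether anything else going into the leaf could imitate or suppress it.

The syringe wounds the surface, and Agrobacterium provokes some basal defence. With ordinary buffer and bacterial densities, that means a small ring or mild yellowing, well short of collapse across a patch. Both classes receive the same treatment, and the empty-vector pairings will show this background on every leaf.

Then there is the 35S promoter, which can push immune receptors high enough to fire unprompted. Class B is stipulated not to signal by itself, and any such activity in class A would show with empty vector. IpiO2 could in principle provoke the plant on its own, but it would have to cause substantial necrosis to obscure the comparison. That is unlikely for an effector routinely assayed in this host, and it would be obvious in the class B patches.

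I also wonder whether mixing two cultures leaves too few cells with both constructs. At normal densities, many cells receive both, and Rpi-blb1 with IpiO2 checks delivery and responsiveness on each leaf. It also shows that this effector variant is recognised under her conditions.

None of these changes my expectation. Class A with IpiO2 should give clear, usually confluent cell death within roughly three to five days, resembling the Rpi-blb1 positive control, although its speed and strength may differ. Class B with IpiO2 should stay green or show only slight infiltration damage, like either class with empty vector. Class A should therefore show much more frequent and extensive death, and only when the effector is present.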